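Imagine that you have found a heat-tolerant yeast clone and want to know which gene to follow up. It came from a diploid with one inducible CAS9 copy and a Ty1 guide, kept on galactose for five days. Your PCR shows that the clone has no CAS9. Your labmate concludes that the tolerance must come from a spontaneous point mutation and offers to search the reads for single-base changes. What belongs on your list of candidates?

Search this clone for rearrangements, loss of heterozygosity and aneuploidy, comparing it with its parent. Most survivors of prolonged induction lack CAS9, probably because cutting drove its loss after changing the genome. Expect around three alterations besides aneuploidy, much as a two-hour pulse would give. The extra days mainly kill cells. That estimate is tentative, so let your reads settle it. Flag the event that removed CAS9 as selected, and then test which changes track with heat tolerance. A search confined to point mutations could miss your answer entirely.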